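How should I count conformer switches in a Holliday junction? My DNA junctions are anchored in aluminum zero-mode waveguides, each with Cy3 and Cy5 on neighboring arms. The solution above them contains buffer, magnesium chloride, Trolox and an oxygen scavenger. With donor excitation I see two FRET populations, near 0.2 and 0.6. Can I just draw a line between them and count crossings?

**Best answer:** Yes. After background and bleed-through correction, remove stretches where either dye is dark, compute E = A/(A + D) from the acceptor and donor counts, and count crossings of 0.4. Confirm that the channels step in opposite directions.

Waveguide users run into trouble when acceptor-tagged protein from solution settles on the surface, lifting E while the donor stays unchanged. They then need to threshold A × (D − D0)² trace by trace, D0 being the unbound donor intensity. Your solution contains nothing labeled that could settle there, so the midpoint is adequate.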